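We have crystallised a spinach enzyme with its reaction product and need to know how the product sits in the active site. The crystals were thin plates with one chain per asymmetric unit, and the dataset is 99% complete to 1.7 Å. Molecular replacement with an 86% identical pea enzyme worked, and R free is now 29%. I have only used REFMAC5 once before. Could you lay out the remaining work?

The usual approach is restrained refinement with riding hydrogens, and its flaw appears at resolutions worse than 3 Å. There, hydrogens tend to raise REFMAC5's R free by about half a point, and the sparse data need extra support. One would then omit hydrogens, refine against homologue restraints, and follow with a separate jelly-body run.

Your reflections reach 1.7 Å, well outside that range. They can define the structure with standard restraints, so go ahead in the normal way.

1. Keep the same free reflections throughout, so that R free remains comparable between rounds.
2. Change the search model to the spinach sequence, and remove any waters or ligands carried over from the pea structure.
3. Run about ten cycles of restrained refinement with MAKE HYDROGEN ALL, automatic X-ray weighting and isotropic B factors. Riding hydrogens help maintain sensible contacts, and you have no reason to drop them. Restraints to the pea enzyme are unnecessary.
4. Go through the chain with the 2mFo−DFc and mFo−DFc maps. Correct rotamers, peptide flips and loops, then refine again.
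5. Add waters where there are clear peaks and plausible hydrogen bonds, leaving the active site empty for now. Model alternative conformations where the density shows them.
6. Save the difference map calculated before the product is added. Obtain a restraint dictionary for the product, fit it into that density, and refine. Compare its B factors with those of neighbouring atoms, and consider partial occupancy if they are much higher.
7. Try TLS refinement, and retain it if R free improves.
8. Validate with MolProbity, examine each outlier against the map, and check the product's geometry and contacts.

Stop when R free has levelled off and no interpretable difference peaks remain. Base your account of the binding pose on the map saved before the product entered the model.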